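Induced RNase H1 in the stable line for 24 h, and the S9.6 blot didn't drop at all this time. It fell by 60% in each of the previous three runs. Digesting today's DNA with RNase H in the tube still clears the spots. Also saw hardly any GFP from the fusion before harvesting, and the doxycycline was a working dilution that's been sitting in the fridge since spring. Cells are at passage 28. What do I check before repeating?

Check the doxycycline first. Hardly any GFP means the fusion probably wasn't induced, and dilute doxycycline loses activity over months in the fridge. The in-tube digest shows that the blot is still detecting hybrids.

1. Make fresh doxycycline from powder. Treat parallel wells with none, the old dilution and the fresh one at your usual dose (typically 0.1 to 1 µg/mL), then check GFP at 24 h. If only the fresh one works, you have your answer.

2. If fresh doxycycline also fails, suspect silencing or overgrowth by nonexpressing cells, which is plausible by passage 28. Flow cytometry will show whether you have a shrinking positive population or uniformly weak expression. Thaw an early vial now and keep it under selection, so that this comparison doesn't cost you another week.

3. If early cells also induce poorly, check the dose calculation, any change in medium or serum, and mycoplasma. A western for GFP or RNase H1 will confirm whether full-length fusion is being made.

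Repeat the blot once GFP looks as it did in the good runs, with an uninduced control and, if you have any left, DNA from a successful induction. If only a fraction of cells respond, sort the GFP-positive ones or reclone.

Store the new doxycycline in single-use aliquots at −20 °C, protected from light, and make visible GFP a condition for harvesting.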